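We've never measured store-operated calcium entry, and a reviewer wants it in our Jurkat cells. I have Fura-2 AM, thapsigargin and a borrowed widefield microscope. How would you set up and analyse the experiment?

Use calcium add-back, first checking that the microscope can excite at 340 and 380 nm through its objective.

Load with 2 µM Fura-2 AM for 30 minutes at room temperature, wash, and allow 20 minutes on poly-lysine coverslips. Collect 510 nm emission every five seconds. Record two minutes in calcium-free saline with 0.5 mM EGTA, add 1 µM thapsigargin for ten minutes, then switch to 2 mM calcium without EGTA for five. Include a DMSO control and cells pretreated with a blocker such as 10 µM BTP2.

Subtract background at each wavelength and calculate 340/380 per cell. Report the initial slope and peak rise after add-back, averaging about 50 cells per run, with at least three independent days as n. Exchange solutions gently, as Jurkats detach easily.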